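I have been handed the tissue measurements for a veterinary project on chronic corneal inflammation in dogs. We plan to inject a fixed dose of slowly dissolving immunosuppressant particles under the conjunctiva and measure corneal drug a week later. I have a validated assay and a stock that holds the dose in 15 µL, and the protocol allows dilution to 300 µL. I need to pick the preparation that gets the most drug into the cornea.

Most people would dilute to bathe more of the corneal margin. However, spreading the particles may expose them to more conjunctival blood vessels and lymphatics, and a compact deposit can leave severalfold more drug in the cornea after a week. I will start with the undiluted 15 µL, place it anteriorly, and assay mock injections to confirm reproducible delivery. The evidence is thin, the mechanism is untested, and dogs may differ. To check, I will compare 15 with 300 µL, keeping drug and excipient masses identical and changing only the saline.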